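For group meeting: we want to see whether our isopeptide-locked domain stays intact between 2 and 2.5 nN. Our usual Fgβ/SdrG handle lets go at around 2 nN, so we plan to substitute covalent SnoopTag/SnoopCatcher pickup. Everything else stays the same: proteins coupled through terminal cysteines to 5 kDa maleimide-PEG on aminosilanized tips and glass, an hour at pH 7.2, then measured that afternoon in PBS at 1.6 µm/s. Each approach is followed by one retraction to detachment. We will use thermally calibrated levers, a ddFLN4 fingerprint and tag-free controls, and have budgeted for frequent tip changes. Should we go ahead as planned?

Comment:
We are changing the handle to raise the force ceiling, so we should follow the load through the whole tether. SdrG has been doing a second job for us by releasing before much else breaks. With covalent pickup, every successful pull ends at the weakest remaining bond, and our experience only vouches for those bonds up to about 2 nN.

The Snoop junction itself is unlikely to set the limit. Its isopeptide is an amide, and although part of the catcher may unfold depending on the attachment geometry, that adds a recognizable length increment without releasing the tether. Spent partners will accumulate on the tip, but we have budgeted for replacements. The PEG backbone should also hold, while ddFLN4 unfolds far below our window and will still identify single tethers.

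The maleimide is more worrying. Besides attaching each cysteine, it leaves a thiosuccinimide in the load path, and that addition is reversible. Hydrolyzing the ring gives a much more stable linkage, but an hour at pH 7.2 and an afternoon in PBS will leave most rings closed. Tension may help open some, yet a single pull at 1.6 µm/s spends only milliseconds at high force. With one such adduct on each side, we risk losing many tethers before or just inside the window. Those traces would show a good fingerprint and an intact domain while telling us little about 2.5 nN. The siloxane anchors can also fail in this range, so stabilizing the adducts may only expose the next limit.

We are fairly confident that the handle swap alone would give too few useful traces, though less sure which anchor bond would break first. We will keep Snoop pickup but open the succinimide rings after coupling, with an overnight incubation near pH 8.5 to 9. Because alkali can also damage the silane layer, we will spend one session confirming that fingerprinted tethers reach 2.5 nN on treated surfaces before starting the full series.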